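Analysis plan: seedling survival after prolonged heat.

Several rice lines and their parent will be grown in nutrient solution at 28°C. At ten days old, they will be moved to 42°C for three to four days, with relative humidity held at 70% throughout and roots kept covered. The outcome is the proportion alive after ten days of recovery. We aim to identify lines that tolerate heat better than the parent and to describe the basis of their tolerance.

Holding relative humidity at 70% during warming nearly doubles the air's drying power. Vapor pressure deficit, calculated as 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100) with T in °C, rises from 1.1 to 2.5 kPa. Shoots can then dehydrate fatally above submerged roots, so survival at this setting alone would confound water retention with other tolerance.

We will therefore add a near-saturated arm for every line, where we expect higher survival despite less evaporative cooling. After piloting durations to avoid universal death or survival, we will run three independent experiments with about 50 seedlings per group.

The primary comparison will be how each line's advantage over the parent changes between humidities. Shrinkage in saturated air will implicate water loss, and a persisting advantage will suggest additional protection.

Leaf relative water content, followed for at least 36 hours, and leaf and solution temperatures will test that interpretation. Because the expectation rests on one japonica cultivar and its mutant, we will estimate the humidity effect in our own lines.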